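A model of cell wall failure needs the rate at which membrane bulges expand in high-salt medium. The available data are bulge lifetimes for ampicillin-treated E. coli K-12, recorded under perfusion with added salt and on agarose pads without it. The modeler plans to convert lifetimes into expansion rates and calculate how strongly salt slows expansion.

A bulge growing from radius r to bursting radius R at mean speed v lasts T = (R − r)/v. Thus v = (R − r)/T, provided growth continues throughout.

Even gentle flow can detach a bulge, halting growth while the clock runs. T then increases, and the inferred speed falls without any action of salt.

Therefore, score separation as a competing outcome, report its frequency, and measure expansion from radius tracks during attachment, including bulges that later detach. Divide the salt rate by that from an identically perfused control without added salt. Dividing by the pad rate would mix salt and platform effects.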